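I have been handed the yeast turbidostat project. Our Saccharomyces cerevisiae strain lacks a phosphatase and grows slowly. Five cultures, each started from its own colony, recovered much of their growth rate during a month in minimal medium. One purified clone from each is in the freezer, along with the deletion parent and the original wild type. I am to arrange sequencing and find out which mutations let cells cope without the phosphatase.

My first thought is to rank genes by how many clones carry a hit. But a turbidostat rewards any faster growth, and healthy yeast also have room to improve in minimal medium. One gene could appear in all five clones for that reason, while the suppressors appear once each in different genes.

So I need wild type that has spent the same month in the instrument. I will run at least two independent cultures with identical settings, purify clones the same way, and sequence them with the five recovered clones and both parents. The frozen wild type cannot show what the vessel selects.

After subtracting parental variants and checking for large deletions, I will mark genes hit in both backgrounds as probable adaptations to the culture conditions, even if the substitutions differ. I will group the remainder by pathway. Scattered lesions in the opposing kinase and its activators would make a good case.

Shared mutations might still help with the defect. Everything stays a candidate until I rebuild both kinds, singly and together, in the deletion parent, and test the shared change in wild type.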